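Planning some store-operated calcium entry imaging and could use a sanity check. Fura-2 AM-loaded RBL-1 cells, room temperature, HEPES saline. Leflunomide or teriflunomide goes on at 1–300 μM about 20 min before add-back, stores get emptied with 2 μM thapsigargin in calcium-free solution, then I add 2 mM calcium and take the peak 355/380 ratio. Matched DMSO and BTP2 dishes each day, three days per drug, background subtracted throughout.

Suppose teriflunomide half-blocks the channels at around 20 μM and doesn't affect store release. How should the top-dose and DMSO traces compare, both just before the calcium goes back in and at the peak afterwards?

At 300 μM, it is fair to wonder whether cell injury could imitate block. Teriflunomide's effects through pyrimidine depletion take hours, though, and your exposure is about 20 minutes at room temperature. Membrane damage severe enough to erase the response should cause dye loss, a disturbed thapsigargin transient or uncontrolled calcium entry on add-back. With normal store release and retained dye, that is an unlikely explanation.

The drug could also interfere optically, since it absorbs ultraviolet light. Its main absorption lies well below 355 nm, however, so it is unlikely to distort the ratio enough to imitate near-complete block. Any meaningful contribution would show as an immediate shift in the individual channels on addition, and you can take backgrounds in drug-containing saline. Your matched DMSO dishes cover the solvent.

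Just before add-back, the top-dose and DMSO traces should therefore lie close together, both having returned towards baseline after similar thapsigargin transients. Without external calcium there is essentially no influx to block. After add-back, DMSO should give a large, rapid rise, while 300 μM teriflunomide should give a small, slow one, approaching the BTP2 trace. With half-block at 20 μM and an assumed Hill slope of one, the remaining channel activity is 20/320, or roughly 6%. The rise above the pre-addition baseline should be roughly a tenth of control or less, although calcium clearance and Fura-2's nonlinear response mean that peak ratio will not track channel activity exactly.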